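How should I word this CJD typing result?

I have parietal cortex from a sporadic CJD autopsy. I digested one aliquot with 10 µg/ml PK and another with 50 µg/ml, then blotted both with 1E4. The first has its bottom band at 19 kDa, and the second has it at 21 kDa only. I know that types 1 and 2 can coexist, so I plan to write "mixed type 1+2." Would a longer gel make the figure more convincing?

Best answer: Your lanes point toward type 1, and they don't establish a mixture. At 5–10 µg/ml PK, 1E4 can show 19 kDa in pure type 1 brain, as well as with PK-sensitive abnormal PrP. Possibly the antibody favors a shorter, weakly resistant fragment that more enzyme destroys, although that is unproven. A longer gel would just resolve the misleading band better.

To settle it, give matched aliquots 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C. Take known type 1, known type 2 and non-CJD brain through the same doses, and blot everything with both 1E4 and 3F4. Interpret your case only where the known types sit at 21 and 19 kDa and the negative has cleared, generally from 50 µg/ml upward.

If only 21 kDa remains there, write type 1. A type 2 component needs a lasting 19 kDa band that 3F4 also sees, so consider "mixed" only if both bands survive. Little is known about how often the shift occurs, but your type 1 control will show whether it happens in your hands.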